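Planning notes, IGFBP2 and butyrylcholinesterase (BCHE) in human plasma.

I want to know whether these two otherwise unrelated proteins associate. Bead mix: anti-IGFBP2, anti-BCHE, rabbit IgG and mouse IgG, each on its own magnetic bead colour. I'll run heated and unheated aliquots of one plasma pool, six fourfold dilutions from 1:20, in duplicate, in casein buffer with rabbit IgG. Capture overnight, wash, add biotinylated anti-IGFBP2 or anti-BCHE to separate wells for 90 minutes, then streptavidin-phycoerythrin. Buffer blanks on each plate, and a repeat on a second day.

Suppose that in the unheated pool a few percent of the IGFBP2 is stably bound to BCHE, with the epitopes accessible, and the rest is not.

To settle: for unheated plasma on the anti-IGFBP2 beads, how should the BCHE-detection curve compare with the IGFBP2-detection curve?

The phycoerythrin signal reports how much biotinylated antibody remains on each bead. Anti-IGFBP2 beads should collect free and complexed IGFBP2 in roughly their plasma proportions. Provided its epitopes are compatible with capture, the IGFBP2 detector can see both forms, whereas the BCHE detector sees only the complexed few percent. Free BCHE is washed away before detection, so it should not soak up the detector.

Could you get BCHE signal with no complex at all? If the capture antibody also bound BCHE, or the BCHE detector also bound IGFBP2, one free protein could bridge the pair, and IgG beads would miss it. Since the true signal is small, cross-reactivity at around the percent level could matter. However, these proteins are unrelated and circulate at broadly comparable molar concentrations, so neither has a huge excess to drive weak binding through the washes. I think this is unlikely with reasonably specific antibodies, and testing each purified protein alone would check it. Bridging by plasma anti-immunoglobulin antibodies is reduced by your rabbit IgG and should show on the control beads.

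The two detectors also need not give equal light per molecule. BCHE is mostly tetrameric and may bind several antibodies per complex. That could narrow the gap severalfold, but erasing it would take roughly a thirtyfold advantage.

I therefore expect the BCHE-detection curve to lie well below the IGFBP2-detection curve, while still rising above the IgG beads and blanks in the most concentrated wells. It should fall with dilution and reach background sooner. With similar detector efficiencies, it would need roughly 20 to 50 times more plasma for the same signal, or two to three of your fourfold steps. If the beads saturate, it should level off lower, because free IGFBP2 occupies most sites. Without calibration, the signal ratio will not give you the bound fraction.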